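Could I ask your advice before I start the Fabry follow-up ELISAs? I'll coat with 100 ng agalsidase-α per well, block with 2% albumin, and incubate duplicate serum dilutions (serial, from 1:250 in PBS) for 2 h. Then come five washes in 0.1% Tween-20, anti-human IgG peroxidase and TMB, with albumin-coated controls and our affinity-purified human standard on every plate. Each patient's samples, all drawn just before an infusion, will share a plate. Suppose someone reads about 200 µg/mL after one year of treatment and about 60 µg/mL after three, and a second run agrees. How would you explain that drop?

My first thought is whether something else in the serum changed, since I'd be comparing crude samples with a purified standard. Other proteins could hinder binding, and nonspecific IgG could add background. But at 1:250, those readings correspond to 800 and 240 ng/mL, and I'd probably be reading further down the series, where very little serum remains. The albumin wells reveal general stickiness, and interference should show up as corrected concentrations that drift with dilution. To create this drop, it would have to differ more than threefold between two samples from one person, which seems very unlikely.

Next I wonder whether circulating agalsidase could be masking antibody in the later sample. That would matter just after dosing, but the enzyme clears from plasma within hours, and these samples come about two weeks after the previous infusion.

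I also remember that ELISA signal depends on affinity, so the values are equivalents of your standard. However, affinity usually holds or rises with repeated exposure, which would tend to hide a decline.

So I'd explain this as a real fall of about 70% in circulating anti-agalsidase IgG, most likely because the response is waning, or partial tolerance is developing, with continued treatment. I'd check the history for immunosuppression, particularly after a kidney transplant, and for dose changes before attributing it to tolerance. The patient remains antibody positive, and an enzyme inhibition assay would tell you whether neutralising activity has fallen too. I'd run the ELISAs as planned.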